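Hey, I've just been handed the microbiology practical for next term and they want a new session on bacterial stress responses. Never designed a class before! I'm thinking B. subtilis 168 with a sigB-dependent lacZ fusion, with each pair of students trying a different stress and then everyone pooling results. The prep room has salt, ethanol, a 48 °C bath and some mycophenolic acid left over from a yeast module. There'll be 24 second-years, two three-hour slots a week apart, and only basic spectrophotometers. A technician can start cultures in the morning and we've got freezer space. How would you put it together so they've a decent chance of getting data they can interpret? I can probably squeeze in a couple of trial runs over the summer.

Your plan should work well if you stress and freeze the cells in week one, then assay them in week two. I'd use salt, ethanol and heat, with four pairs on each so that one mishap doesn't lose a treatment. Leave out the mycophenolic acid, as its response takes hours to build, so students would probably see little within their sampling time. It's also a reproductive hazard.

Have the technician grow one batch of a ctc-lacZ strain in LB at 37 °C, reaching OD600 0.2 to 0.3 as class starts. Stagger a backup, because cultures approaching stationary phase turn on sigma B by themselves. Each pair splits its culture into an untreated flask and one given 4% ethanol, an extra 0.5 M NaCl or 48 °C, keeping both shaken. At 0, 10, 20 and 40 minutes, they read the OD, pellet 1 ml and freeze it at −20 °C. That makes eight tubes per pair.

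In week two, resuspend the pellets in 1 ml of Z buffer with about 0.2 mg/ml lysozyme and incubate for 15 minutes at 37 °C, then add Triton X-100 to 0.1%. Add 0.2 ml of 4 mg/ml ONPG, stop with 0.5 ml of 1 M sodium carbonate once pale yellow, and record the time. Spin out the debris and read at 420 nm against a reagent blank. Keep the last 45 minutes for pooling Miller units in a prepared spreadsheet, comparing each treatment with its own control.

Use your first summer trial to check doses and colour development times. Watch heat especially, since E. coli LacZ can lose activity at 48 °C and underreport induction. If it does, try 45 °C or substitute a second salt dose. For the second trial, have someone unfamiliar with the method follow your handout, including the week of freezing. Make spare induced and untreated pellets too, ideally with a sigB mutant as a negative control, so everyone has something to assay even if week one goes wrong.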